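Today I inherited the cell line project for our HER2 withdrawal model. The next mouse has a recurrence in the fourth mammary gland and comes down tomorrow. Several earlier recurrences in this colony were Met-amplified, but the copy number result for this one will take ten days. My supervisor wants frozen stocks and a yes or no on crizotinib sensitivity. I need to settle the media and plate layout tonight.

Could I start in ordinary medium and wait for the genotype? That risks ten days of selecting against the cells I want. Even with amplified Met, they might depend on hepatocyte growth factor (HGF) from stroma, and serum, EGF and insulin are no assured replacement.

So tomorrow I'll divide the digest between complete, inducer-free medium with 250 ng/mL HGF and the same medium without it. The evidence is thin and experience elsewhere is inconsistent, so I'll watch which flask thrives. I'll also run Met qPCR on both and on saved tumor, normalized to a reference gene and normal tissue. Once stocks are frozen, I can find the lowest HGF dose that maintains growth and amplification.

The plate needs four conditions: vehicle, HGF alone, 500 nM crizotinib alone, and both together. A non-amplified line gets the same layout. Counts on days zero and three give doublings as log2(final/starting), and each drug well is compared with its HGF-matched control. Without a growing control, my answer is "uninterpretable," since starved cells could pass for resistant ones.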